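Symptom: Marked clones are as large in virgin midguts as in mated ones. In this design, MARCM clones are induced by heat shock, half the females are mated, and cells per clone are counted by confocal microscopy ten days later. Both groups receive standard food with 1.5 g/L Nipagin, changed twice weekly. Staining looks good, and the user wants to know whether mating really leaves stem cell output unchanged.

Likely cause: The virgins may be living on microbial slime, which stimulates stem cells and enlarges clones. Larvae probably keep it down in the mated vials by working the surface. Scoring more clones only measures the inflated baseline more precisely.

Remedy: Establish clean controls before interpreting clone size.

1. Keep virgins at the experimental density, temperature and transfer interval, and examine the food daily for a shiny, mucous layer.
2. If it develops, raise Nipagin to about 3 g/L for both groups, match the solvent, and change vials every one or two days.
3. Confirm that the layer is gone and that survival and egg laying are normal, since this dose lacks controlled testing. If you study the microbiota, consider transfers alone, although both measures alter it.
4. Record surfaces at each change, exclude slimy vials by a prior rule, and report exclusions per group.
5. Run the old and new conditions together, with vials as replicates.

Interpretation: Smaller virgin clones and an emerging difference point to husbandry. If both groups have small clones on clean food, check mating success, timing and strain.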